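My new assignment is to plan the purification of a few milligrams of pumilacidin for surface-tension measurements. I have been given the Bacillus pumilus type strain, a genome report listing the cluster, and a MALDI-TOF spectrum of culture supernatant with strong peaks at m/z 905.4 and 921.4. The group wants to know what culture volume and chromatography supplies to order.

I cannot size anything until I see product. This type strain may yield no detectable pumilacidin despite its cluster, and those peaks fit adducts of bacillibactin, a common supernatant component. Pumilacidin would be chiefly on the cells. I will compare surface extracts with a known producer's across several media and harvest times, seeking the 14 Da series around m/z 1050–1150 and confirming it by fragmentation. If only the producer is positive in either fraction, and our strain's protein fingerprint is right, I will note "not detected under these conditions" and plan around the producer.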